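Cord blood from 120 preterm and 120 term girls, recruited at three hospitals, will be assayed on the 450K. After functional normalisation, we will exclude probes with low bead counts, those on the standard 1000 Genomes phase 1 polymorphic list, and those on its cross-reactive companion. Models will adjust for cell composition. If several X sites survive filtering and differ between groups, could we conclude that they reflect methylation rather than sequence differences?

That conclusion treats absence from a list as a passed test. Yet an item can be absent either because it was examined and found sound or because its whole class was left out. The filtered output looks the same in both cases.

Your X sites would survive the polymorphism step whatever variants lay beneath them. An allele that disrupts a probe and happens to be commoner in one group could thus be published as a mark of prematurity. The hits might be real, but this filter would supply no evidence of it.

The list in question, Chen 2013, contains no X or Y probes, although the accompanying cross-reactive list covers both. Scaling from its overall rate suggests over a thousand X exclusions where there are none. Coverage of these chromosomes seems to depend on reference version, though lists also define polymorphism differently. Please amend the protocol as follows.

1. Count each list's unique probes by chromosome against the manifest, reading zero on X as missing coverage. A Y count below ten is usual for polymorphic lists.
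2. Use a recent annotation with X entries, ideally covering each probe's last five bases and extension site.
3. Check that roughly 150–180 X probes are flagged at minor allele frequencies above 1%.
4. Record the version, threshold and removals before interpreting any X hit.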